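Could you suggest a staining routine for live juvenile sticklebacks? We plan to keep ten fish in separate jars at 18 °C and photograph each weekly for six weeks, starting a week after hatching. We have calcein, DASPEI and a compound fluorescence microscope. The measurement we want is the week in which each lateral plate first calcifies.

Relabelling the same animals raises the question of whether earlier baths spoil later ones, making new structures seem late. That is reported for DASPEI staining of stickleback neuromasts. Its cause is unknown and labs' results are mixed, so anyone repeating that dye should check against siblings stained for the first time, or use each fish once.

You are scoring only bone, however, which needs only calcein, and weekly calcein works for about two months. Follow all ten fish in the usual way. Each week, give 0.2% calcein for 10 minutes, wash twice, and image under light anaesthesia, counting any calcified sliver as a plate.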